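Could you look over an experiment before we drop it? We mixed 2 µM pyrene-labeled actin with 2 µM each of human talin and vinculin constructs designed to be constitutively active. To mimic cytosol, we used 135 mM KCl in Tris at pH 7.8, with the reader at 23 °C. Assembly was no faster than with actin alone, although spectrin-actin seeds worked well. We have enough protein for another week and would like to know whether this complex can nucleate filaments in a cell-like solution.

Set temperature, pH and salt together by rerunning at 37 °C, pH 7.0 and 100 mM KCl. Salt screens electrostatic binding, and in cool, alkaline buffer you should expect talin-vinculin nucleation to disappear by roughly 75 mM. Warmth and lower pH favor assembly and allow strong stimulation at 100 mM, so your negative may be false.

1. Include 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT, giving an ionic strength near 110 mM. Adjust the pH at 37 °C, since Tris falls about 0.03 units per degree of warming. MOPS is a sensible alternative. Prewarm everything and check the liquid's temperature.
2. Try actin alone at 1.5–2.5 µM. It will assemble faster now, so use less if you cannot resolve the lag.
3. Compare actin alone, with talin, with vinculin and with both, titrating one partner through the low micromolar range. Divide each maximum slope by the matching actin-only value.
4. Repeat at 25 mM KCl, pH 7.8 and 20 °C to establish that the complex works. Your seeds tested only the actin.
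5. If both conditions fail, examine the preparations and constructs. Talin needs its autoinhibition released, beyond exposure of its vinculin-binding sites, and vinculin needs both head-tail contacts disrupted.
6. If the warm reaction succeeds, step KCl toward 150 mM while holding temperature and pH steady. Activity above 100 mM is unestablished.
7. Confirm nucleation by counting filaments with TIRF microscopy. Assess capping separately through elongation from about 100 pM spectrin-actin seeds, because it can survive salt that abolishes nucleation.
8. Repeat with profilin before claiming cellular relevance, and expect much less nucleation.

This advice rests on constitutively active mutants of this one pair. The separate contributions of temperature and pH are unknown, so vary them individually later if that matters to you.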